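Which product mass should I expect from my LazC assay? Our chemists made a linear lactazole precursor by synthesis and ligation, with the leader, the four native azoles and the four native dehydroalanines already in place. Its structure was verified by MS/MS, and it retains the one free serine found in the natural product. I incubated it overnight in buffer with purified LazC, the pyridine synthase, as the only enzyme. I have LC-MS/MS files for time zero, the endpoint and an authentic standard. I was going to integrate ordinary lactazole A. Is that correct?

Ordinary lactazole A is what you should expect, at about m/z 701.20 for the doubly charged ion.

Adding LazC last causes trouble when a dehydratase has first been left to work on the azole-containing peptide. Given enough time, it converts all five free serines, and the eventual ring is 18 Da light. Introducing dehydratase alongside LazC after azole formation has the opposite effect, leaving a ring 18 Da heavy. Your peptide never meets a dehydratase. Its dehydration pattern was fixed by synthesis and verified, and LazC does not convert the remaining serine to dehydroalanine.

You can therefore do the normal analysis.

1. Deconvolute the time-zero spectrum and check that the substrate still has the mass your chemists reported.
2. Calculate the neutral product as that mass minus the leader amide minus 18.011 Da. Do not subtract anything for azoles or dehydroalanines, since your starting mass already includes them. For the 2+ ion, add 2.015 and divide by two.
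3. Pull out the product trace with a window of roughly 0.1 m/z and integrate it. The peak should be present at the endpoint and absent or negligible at time zero. Include the customary neighboring traces at 692.20 and 710.21, although there is no reason to expect either to be a major product.
4. Look for the leader amide, which should appear along with the macrocycle.
5. View a band of about ±100 m/z around the 4+ substrate to see what linear material remains. Judge consumption by comparing the substrate with its own time-zero signal, because a long peptide and a small macrocycle ionize differently.
6. Match the product's retention time and fragment spectrum to your authentic sample.

If those agree, you can conclude that LazC converted your synthetic precursor into native lactazole A.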